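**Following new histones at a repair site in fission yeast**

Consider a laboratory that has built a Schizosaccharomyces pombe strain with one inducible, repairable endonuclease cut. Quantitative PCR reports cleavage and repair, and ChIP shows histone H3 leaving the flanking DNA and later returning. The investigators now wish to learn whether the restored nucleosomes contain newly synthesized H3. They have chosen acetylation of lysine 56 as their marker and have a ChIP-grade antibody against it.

The amount of a modification on chromatin reflects both its delivery and its erasure. At a repaired break in budding yeast, sirtuins appear to erase H3K56ac so efficiently that its ratio to H3 barely moves, even with the checkpoint active. A local increase emerges only under sirtuin inhibition, and it soon subsides. Fission yeast also deacetylates K56 through a sirtuin, so an untreated time course risks a false negative.

Whether the same masking occurs in this organism must be tested. The budding yeast evidence is confined to one break repaired by single-strand annealing, and rapid removal is deduced from the inhibitor's effect.

1. Grow matched cultures with and without nicotinamide. Start from the budding yeast concentration of 25 mM, and check by immunoblot that bulk H3K56ac responds. Add the inhibitor before nucleosomes return and maintain it to the end.
2. Quantify cleavage and repair under both conditions. Harvest before cutting and at short intervals as the repaired product emerges, because a single late harvest may fall after the peak.
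3. Use each chromatin sample for both H3K56ac and total H3 precipitations. Assay about 0.6 kb from the cut and at an intact reference locus.
4. Calculate R = (H3K56ac IP/input)/(H3 IP/input), and express it relative to the precut value. Display the two loci separately, as inhibition may shift acetylation across the genome.
5. Check whether treatment alters damage signaling. Rad53 phosphorylation serves in budding yeast, while Chk1 phosphorylation is the usual readout in fission yeast.

Deposition with rapid erasure predicts a passing increase only at the cut and only with inhibitor. Use the loss and recovery of total H3 to decide whether assembly occurred. When both conditions give level traces, validate the antibody in an rtt109 deletion and consider whether transcription supplies enough baseline acetylation to hide a modest change. Establish the peak's magnitude and timing empirically.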